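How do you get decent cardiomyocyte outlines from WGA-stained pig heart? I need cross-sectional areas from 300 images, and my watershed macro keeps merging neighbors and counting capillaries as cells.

I would replace the watershed with Cellpose, then remove capillaries by filtering the resulting objects. A threshold-based watershed merges neighbors wherever the WGA outline is faint, and WGA labels capillaries too, so tuning alone rarely fixes both.

Choose about ten images spanning your groups and staining quality. Correct uneven illumination and try the general pretrained model on the WGA channel. If your version asks for a diameter, measure a few typical myocytes, often around 15 to 30 µm, and enter it in pixels. Start with the default flow threshold of 0.4 and cell probability threshold of 0, and try inverting the image if detection is poor. Correct the masks by hand, leaving capillaries unlabeled, and fine-tune the model on them. Check it against manual tracings from five other images before running all 300 with fixed settings.

Measure the masks in Fiji or Python, discarding cells that touch the image edge. A minimum area of about 50 to 80 µm² removes most capillaries, but inspect what gets rejected, particularly in piglets or atrophic tissue. Exclude oblique profiles with an aspect ratio above about 2, since they inflate the area, and skip longitudinal fields entirely.

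If you need to stay in Fiji, use MorphoLibJ's Morphological Segmentation on the grayscale image, set as a border image, after a Gaussian blur of 1 to 2 pixels. Lower the tolerance if neighbors merge and raise it if cells split, then apply the same filters. For patchy staining or heavy fibrosis, first train ilastik to distinguish membrane, myocyte interior and interstitium, and segment its membrane probability map.

Save an outline overlay for every image and review them blind to group, watching for false splits along WGA-positive T-tubules. Aim for at least 100 to 200 cells per animal from matched regions of the wall, and use the pig as your statistical unit.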